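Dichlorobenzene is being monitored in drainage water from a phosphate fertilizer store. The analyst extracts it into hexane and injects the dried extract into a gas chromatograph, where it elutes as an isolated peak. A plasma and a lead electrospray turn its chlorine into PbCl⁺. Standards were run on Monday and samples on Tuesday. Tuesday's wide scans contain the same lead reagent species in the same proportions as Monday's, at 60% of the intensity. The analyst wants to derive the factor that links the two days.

The unchanged pattern of lead species is the telling detail, because it shows that the reagent ions have become fewer without being converted. That makes sense, since inorganic phosphate stays in the water during a hexane extraction.

To obtain the factor, add up the sources of PbCl⁺. Let f be the original reagent ions' intensity relative to Monday, and let g be that of any newly formed ions on the same scale. If the new ions have relative reactivity α, the relative chlorine response is approximately S = f + αg.

When phosphorus accompanies the analyte into the plasma, PbH₂PO₄⁺ appears and probably keeps reacting with HCl. The second term is then substantial, and dividing by f alone overestimates chlorine.

For these extracts, g is zero, which leaves S = f = 0.60. The familiar proportional correction is therefore the right one. Subtract Tuesday's blank, divide each peak area by 0.60, and read the concentration from Monday's line. Apply the normal extraction factor, and confirm the scaling with a daily check standard.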